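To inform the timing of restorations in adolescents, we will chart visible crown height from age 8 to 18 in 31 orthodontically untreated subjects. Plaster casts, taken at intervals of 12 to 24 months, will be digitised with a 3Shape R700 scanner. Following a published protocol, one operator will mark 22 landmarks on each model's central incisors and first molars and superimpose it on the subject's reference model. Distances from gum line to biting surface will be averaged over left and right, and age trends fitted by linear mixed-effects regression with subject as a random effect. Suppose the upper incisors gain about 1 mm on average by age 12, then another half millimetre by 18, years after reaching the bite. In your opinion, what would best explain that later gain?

The telling detail is that crown height is measured from the gum line, a soft tissue boundary that moves. The enamel crown is complete before the tooth emerges, so a later gain means that more of it has been uncovered.

Could hand placement of landmarks create or blur half a millimetre? On good casts, placement error should be roughly 0.1 to 0.2 mm per measurement. Averaging both sides across 31 subjects reduces its contribution to the mean change to a few hundredths of a millimetre. A false trend would require the operator to mark older casts consistently differently, by several times the usual error, which is implausible for features as distinct as the incisal edge and gingival margin. The gain can be taken as real.

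The best explanation is passive eruption, the gradual apical retreat of the gingival margin towards the cementoenamel junction. At 12, the gum still covers some cervical enamel, and it exposes more as the tissues mature. The incisors also continue to erupt slowly as the jaws grow vertically, and this may contribute, although the gum and bone largely travel with the tooth. An average gain of about 0.08 mm a year fits normal maturation and does not imply pathological recession.

For treatment, this means that a restoration margin placed at the gum line at 12 may be visible by 18. Definitive aesthetic restorations are best deferred until the gingival level has stabilised.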